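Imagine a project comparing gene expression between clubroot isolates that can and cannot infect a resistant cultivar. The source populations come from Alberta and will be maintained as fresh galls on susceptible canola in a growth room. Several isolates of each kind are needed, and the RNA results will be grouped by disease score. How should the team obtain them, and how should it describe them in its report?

The important detail is that each source is a gall, which can harbour several races. RNA from such a mixture averages over genotypes, while its disease score may reflect only some of them.

The team therefore needs uniform isolates, and their expected number is attempts × fraction established × fraction pure. Single spores can push the middle term below one half. The thousands of spores in one washed host cell bring it to about 0.9, and the last term stays high, because those isolates usually have about 1% mixed SNP calls or less. Twenty cells should thus give about eighteen isolates, most of them usable.

Digest fresh galls with cellulase and pectolyase, wash intact cells free of loose spores, break each with beads, and inoculate separate pots. Screen at markers mixed in the parent, then confirm by sequencing with mixed calls retained.

The report can say that verified isolates were nearly pure, and that dominance of one genotype per cell is the favoured explanation. Calling the cells clonal would overreach, since seedling infection could also narrow diversity. Score and extract RNA only from isolates that pass.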